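Physiological states outlast the conditions that create them, so standardising a test does not wipe the slate clean. Take nematodes. Rear them at 20 °C, and a heat shock produces large stress granules in the core of the gonad. Rear them four degrees warmer, and the same shock produces hardly any, possibly because they have acclimated.

Or take purified insulin-producing cells from adult rats. A glucocorticoid prompts division if you begin within three days of plating, yet can do nothing after a week without serum. We don't know why. In each case you get a convincing negative whose origin lies before the treatment.

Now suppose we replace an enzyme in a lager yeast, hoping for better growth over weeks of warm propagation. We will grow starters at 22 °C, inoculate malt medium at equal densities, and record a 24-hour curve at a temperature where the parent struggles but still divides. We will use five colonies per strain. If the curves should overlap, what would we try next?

Before choosing another enzyme, ask what these cells were doing yesterday. Our cool starter is the counterpart of the worms' rearing and the rat cells' wait, and overlapping curves would be our doubtful negative. In laboratory budding yeast, a true thermotolerance benefit can escape detection for a day or two after the shift. Perhaps both strains are drawing on their old enzymes and lipids, though that is untested. For lager yeast I can only suspect a similar delay, but stopping now might throw away a success.

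Notice that the fix differs. The rat cells must be caught early, while these need more doublings in the heat, which a saturated flask won't supply. So keep all ten lineages at the test temperature. Every 24 hours, read OD600 and dilute to 0.1 in fresh medium. Do that about seven times, and longer if the densities keep moving. Then compare the strains on lineage averages from the last three passages. If a benefit was hidden, it should show as a lead that holds from passage to passage and across independent lineages.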